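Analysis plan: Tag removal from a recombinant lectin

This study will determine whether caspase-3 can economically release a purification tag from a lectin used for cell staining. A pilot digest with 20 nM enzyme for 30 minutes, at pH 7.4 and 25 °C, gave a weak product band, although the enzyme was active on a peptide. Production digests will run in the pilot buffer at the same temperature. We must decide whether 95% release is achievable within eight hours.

A hasty report would reject the enzyme on one short, dilute digest, which cannot distinguish slow cleavage from an inaccessible site. We will resolve this by varying dose and time.

Surveying pH comes first when a digest stands in for cells that may acidify, because a neutral buffer can then misrepresent the real reaction. Our intended reaction takes place in the very buffer already tested, so we will keep it.

We will incubate 2 µM fusion protein with 0, 20, 100 and 500 nM active enzyme, sampling at 0, 30, 120 and 480 minutes. Densitometry will give the fraction cleaved, f. If substrate is well below Km, −ln(1 − f)/(E × t) will estimate kcat/Km, with E denoting active enzyme concentration and t elapsed time. Reaching 95% release then requires E × t of about 3 divided by kcat/Km.

We will verify the predicted dose at the production substrate concentration. If that dose is unaffordable or cleavage stalls, we will judge the enzyme unsuitable for this construct at pH 7.4.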